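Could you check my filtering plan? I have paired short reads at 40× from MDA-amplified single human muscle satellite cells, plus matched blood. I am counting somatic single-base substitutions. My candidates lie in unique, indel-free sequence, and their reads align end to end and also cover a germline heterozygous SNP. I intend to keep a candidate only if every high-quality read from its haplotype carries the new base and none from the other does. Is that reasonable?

Yes, keep your rule. Perfect linkage becomes too strict when calling deletions, where reads crossing a breakpoint can be mis-clipped or mismapped and so pass for reference. In that setting, one discordant read should be forgiven.

Your candidates are substitutions in unique sequence, with reads aligned along their whole length, so there is no junction for the aligner to mishandle. A confident reference base on the mutant haplotype is real evidence of a mixture of molecules, as an amplification error would produce. Require full agreement and continue with your usual read-support filtering.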